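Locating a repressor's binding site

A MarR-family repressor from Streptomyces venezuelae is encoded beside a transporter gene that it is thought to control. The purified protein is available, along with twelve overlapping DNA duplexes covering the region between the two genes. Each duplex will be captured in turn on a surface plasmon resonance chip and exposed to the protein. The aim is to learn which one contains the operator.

First check the protein for cysteines. If there is even one per monomer, include fresh 1 mM DTT in the running and dilution buffers from the first screen. Standard HBS-EP+ lacks reductant, and an oxidized repressor can respond strongly on every duplex, hiding the operator, probably because disulfides join dimers into heavier multimers.

If everything binds, pre-reduce the protein and repeat with DTT, changing nothing else, before trying dilution, salt or competitor. A collapse to a few positives implicates oxidation. Evidence for this effect is limited, so compare both states for your protein.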